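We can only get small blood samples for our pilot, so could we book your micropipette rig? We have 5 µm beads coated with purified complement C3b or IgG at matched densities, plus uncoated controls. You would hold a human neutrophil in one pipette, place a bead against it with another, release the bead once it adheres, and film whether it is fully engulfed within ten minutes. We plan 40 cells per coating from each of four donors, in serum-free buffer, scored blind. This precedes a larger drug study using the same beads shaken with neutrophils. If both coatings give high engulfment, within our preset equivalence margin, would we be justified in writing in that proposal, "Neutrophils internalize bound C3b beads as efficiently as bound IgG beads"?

Your design covers several things I would otherwise worry about. Serum-free buffer avoids adding antibody or complement, matched densities make the coatings comparable, and uncoated beads reveal nonspecific uptake. Four donors is few, but if you assess equivalence by donor, your preset margin will expose inadequate precision. Placing beads by hand bypasses capture, although your word "bound" already allows for that.

The remaining issue is whether a held neutrophil treats a bound bead as a free one would. IgG triggers engulfment directly through Fc receptors. C3b binds mainly CR1, which on resting neutrophils supports attachment much better than ingestion, with efficient uptake generally requiring activation. Aspirating a cell deforms it and holds it against glass, and pressing a bead onto it adds a further mechanical stimulus. That handling could supply the priming that C3b needs and IgG largely does not.

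If so, both coatings would score highly on the rig, while many C3b beads would remain on the surface in your shaken tubes. Uncoated controls would not reveal this, because a primed cell may still need a ligand, and more donors would simply repeat the bias. I don't know that it will happen, but it would produce exactly your hoped-for result and mislead the drug study.

So I would not write that sentence from the rig alone. Run the pilot as a miniature version of the shaken assay instead. A millilitre of blood typically yields a million or so neutrophils, enough for several small tubes. Use an outside-only stain to distinguish attached from internalized beads at ten minutes, and compare the internalized fraction of all cell-associated beads. If that meets your margin, you can make the claim for the conditions your drug study will use, without needing the booking.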